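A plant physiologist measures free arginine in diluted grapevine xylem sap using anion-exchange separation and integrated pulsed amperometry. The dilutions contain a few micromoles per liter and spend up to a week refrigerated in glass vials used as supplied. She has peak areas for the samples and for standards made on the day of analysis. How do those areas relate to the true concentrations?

Each area combines barely retained arginine with a co-eluting contribution from unwashed glass. The signal therefore represents approximately C + b(t), where C is true concentration and b grows with storage time t. Fresh standards cancel at most b(0), leaving the growth as a positive error.

Water has C = 0, so injecting fresh and equally stored water blanks measures b directly. Do this before assuming adsorption. Tentatively expect 0.6 µmol/L initially and 2.5 after a week. Uncorrected bias is 100 × b/C percent, so staying under 5% requires C > 20b. Otherwise, use polypropylene.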